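A fungal geneticist would naturally assume that a construct silencing five related genes in culture also silences them inside a plant. Yet some can escape there, possibly because the genes regulate one another, and the family then seems dispensable. Coverage in one setting does not guarantee coverage where the experiment is done.

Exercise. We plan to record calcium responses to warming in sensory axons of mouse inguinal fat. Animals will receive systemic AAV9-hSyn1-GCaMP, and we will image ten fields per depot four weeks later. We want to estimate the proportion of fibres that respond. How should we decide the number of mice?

Solution. Sample size calculations presume that the tool reaches the population of interest, and replication cannot recover members that are consistently excluded. Axons without the sensor are the escaping genes here. Their responses would be lost, and their role possibly dismissed.

For unknown reasons, hSyn1 can miss this depot's CGRP and tyrosine hydroxylase axons, although most local nerves make synapsin. Anti-GFP staining doesn't reveal them either. Because laboratories disagree, check coverage of both classes by co-staining before fixing numbers. Prefer EF1α, which reaches both with less background than CAG, and make the sensor Cre-dependent in Nav1.8-Cre mice to select sensory fibres. Include Cre-negative controls for leak, then calculate animal numbers from the between-mouse variation in that pilot.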